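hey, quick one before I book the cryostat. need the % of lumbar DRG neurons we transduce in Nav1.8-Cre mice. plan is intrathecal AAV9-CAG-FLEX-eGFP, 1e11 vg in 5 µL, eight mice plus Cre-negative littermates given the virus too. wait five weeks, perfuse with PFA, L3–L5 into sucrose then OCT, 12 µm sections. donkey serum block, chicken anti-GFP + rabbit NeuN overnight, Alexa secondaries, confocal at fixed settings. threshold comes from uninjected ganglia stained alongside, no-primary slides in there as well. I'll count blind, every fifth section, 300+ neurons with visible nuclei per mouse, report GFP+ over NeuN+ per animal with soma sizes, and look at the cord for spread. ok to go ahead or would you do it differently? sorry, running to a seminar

Let me check the dose and timing first. Your 1e11 vg in 5 µL implies a stock of 2e13 vg/mL, which is high but attainable. The volume is modest against roughly 35 to 40 µL of mouse cerebrospinal fluid and is normal for lumbar delivery. Five weeks should allow recombination and GFP accumulation to approach a plateau, so I doubt you would be counting too early.

Could that much virus give signal without Cre? FLEX preparations can contain a little recombined genome, and antibody amplification could reveal it, but your injected Cre-negative littermates measure exactly that. DRG autofluorescence is another candidate, and the uninjected ganglia stained alongside put it into the threshold. Very bright cells may saturate the detector at fixed settings, but that hardly matters for a positive or negative call. Chicken and rabbit primaries are easily separated and avoid background from mouse immunoglobulin.

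For the counting, every fifth 12 µm section gives 60 µm spacing, against nuclei roughly 10 to 15 µm across, so you should not count a neuron twice. Larger nuclei are somewhat more likely to be sampled, which could slightly underrepresent the small Nav1.8 neurons. Requiring a visible nucleus removes much of the size bias, though, and your soma measurements show which population is labelled. With 300 neurons, sampling error is roughly three percentage points per mouse, probably less than the variation between injections.

The remaining question is the denominator. Only about three quarters of lumbar DRG neurons belong to the Nav1.8 lineage, as a rough figure, so GFP over NeuN will level off below 100%. That would matter if you wanted efficiency within Cre-positive cells, but you asked for the percentage of DRG neurons labelled, which this measures. Green fibres in the dorsal horn are expected from those afferents.

Go ahead as planned and book the cryostat. I am fairly confident that the remaining risks are small and that your controls cover the plausible false positives.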